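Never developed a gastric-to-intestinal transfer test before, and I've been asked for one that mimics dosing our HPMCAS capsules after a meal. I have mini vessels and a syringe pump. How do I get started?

Start with two vessels at 37 °C and 75 rpm, since fast stirring can mask gelling, and pump a fed stomach into a fed intestine. Scale the dose to your volumes, using about a fifth of it for the setup below.

Put the capsule, in a sinker, into 100 mL of pH 5 acetate buffer with saline. Milk-based FeSSGF is more realistic but harder to assay, so save it for later. Start the intestinal vessel with 100 mL of FeSSIF-V2. After 15–30 minutes, transfer at about 0.8 mL/min so that emptying takes two hours. Add concentrated medium alongside, or start with it concentrated, so that bile salts aren't halved by dilution.

Pay most attention to pH. HPMCAS L, M and H grades dissolve above roughly 5.5, 6.0 and 6.5–6.8, so M or H may release slowly in FeSSIF-V2 at pH 5.8. Hold 5.8 with sodium hydroxide during transfer, then step to 6.5 and 6.8 for an hour each. For L grade, also try a stomach starting near pH 6, since it may release early after a meal.

If you're mimicking cynomolgus monkeys, especially with H grade, add separate runs held at pH 5.0, 5.5 and 6.0 for about five hours, since their fed intestine spans that range and emptying is slow. A fast-crystallizing drug can crystallize in the wet, undissolved polymer, so higher pH later may not rescue it. Failure to exceed crystalline solubility at 5.0–5.5 warns of lower, later fed exposure, which needs confirming in animals.

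The polymer will mostly transfer as solid particles, which settle in syringes and block tubing. Use the syringe pump for the concentrate or base, and move the stirred suspension by wide-bore pipette, about 8 mL every ten minutes. A peristaltic pump is better if you can borrow one.

Sample every 15 minutes, then every 30 after transfer. Centrifuge warm and dilute the supernatant immediately in acetonitrile to prevent precipitation. Check the leftover solids for crystals by polarized light microscopy, then assay them and the rinses, aiming for at least 90% total recovery.

Do a drug-free run first to map the pH, then run triplicates alongside crystalline drug and a fasted version (pH 1.6 into FaSSIF). Compare areas under the dissolved-drug curves, against animal data if available. If transfer proves erratic, adding concentrated intestinal medium directly to the gastric vessel is a good fallback for ranking formulations.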